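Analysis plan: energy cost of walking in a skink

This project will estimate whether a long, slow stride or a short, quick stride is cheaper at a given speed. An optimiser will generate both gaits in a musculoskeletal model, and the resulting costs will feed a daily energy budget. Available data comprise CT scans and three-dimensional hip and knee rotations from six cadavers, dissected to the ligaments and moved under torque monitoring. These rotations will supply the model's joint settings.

Every optimisation will be run with both measured and widened joint limits. Living animals can move beyond a small cadaver sample, so hard stops could forbid a real long stride and distort the energy budget.

We will tabulate individual endpoints with their accompanying rotations, and inspect sampling density and stopping torque wherever a gait meets a limit. Widening will be guided by the spread of endpoints and by each specimen's excess over the other five. Because this misses undersampling common to all six, we will also explore larger margins. Overshoots near 20° are possible in walking, but too poorly documented to define a tolerance for skinks.

For each outlying pose A, we will report the minimum of arccos((trace(AᵀB) − 1)/2) across sampled rotation matrices B. Exclusion will require bone interpenetration, disarticulation or an excess far beyond plausible variation.

Both gaits will be compared with full-stride biplanar X-ray recordings of live skinks, if obtainable, and those poses will take precedence. If widening changes which gait is cheaper and live data are unavailable, we will carry both budgets forward and report the ranking as unresolved.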